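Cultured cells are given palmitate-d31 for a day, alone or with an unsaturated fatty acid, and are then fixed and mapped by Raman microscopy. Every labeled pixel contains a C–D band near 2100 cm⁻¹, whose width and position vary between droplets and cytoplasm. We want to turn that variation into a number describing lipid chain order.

Gauche bends broaden the band and raise its wavenumber. If conformation dominates its shape, one parameter, x, can index a family of shapes y(x). Label amount scales the signal, while background b and a sloping baseline add to it. At wavenumber ν, therefore,

S = αy(x) + βb + γν + δ.

Least squares, with α and β nonnegative, gives a meaningful x only if the family contains the cellular shape. Palmitate-loaded droplets can give a narrow, ordered band that palmitic acid-d31/oleic acid mixtures miss. Oleic-rich mixtures are too fluid, and those richer in palmitic acid probably mix incompletely.

We therefore need a family that starts from ordered chains. The phospholipid DPPC-d62, diluted with DOPC, supplies one spanning nearly the whole cellular range. Define x as DOPC/DPPC-d62, measure dried mixtures from 0 to 8, and interpolate their slope-corrected, normalized spectra over x.

Palitmate-loaded droplets should fall near zero, and any peaking below pure DPPC-d62 are out of range. Since only shape entered the argument, x indexes order without revealing composition.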